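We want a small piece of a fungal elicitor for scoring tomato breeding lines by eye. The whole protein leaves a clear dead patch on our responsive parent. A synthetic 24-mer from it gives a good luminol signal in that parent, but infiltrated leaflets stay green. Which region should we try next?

A free peptide can trigger an oxidative burst without killing, even when the same segment kills on a carrier. Stay with your 24-mer, therefore, and purify it fused behind His-tagged maltose-binding protein (MBP), uncleaved. Infiltrate well above the whole protein's half-maximal dose, beside equimolar free peptide, identically purified MBP and full-length fusion. Score on days two to five in three independent runs. Move on only if the mass-verified fusion keeps resembling MBP while the longer one kills. The evidence comes from one elicitor family, so this comparison is your check in tomato.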